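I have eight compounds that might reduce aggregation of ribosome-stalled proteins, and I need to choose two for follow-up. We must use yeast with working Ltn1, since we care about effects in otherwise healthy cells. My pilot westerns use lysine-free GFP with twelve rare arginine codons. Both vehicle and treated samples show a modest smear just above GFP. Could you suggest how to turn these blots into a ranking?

Hold off on ranking, because your vehicle lane has not yet shown aggregates. That nearby smear probably represents CAT tails, the alanine-threonine extensions added by Rqc2. Removing lysines favours tailing, but lysine-free GFP accumulates poorly, possibly through misfolding, and this design can leave aggregates undetectable in plain extracts. The most useful change is a reporter whose carrier stays abundant without lysines.

1. Start from an HA-tagged Protein A ZZ domain. Change each lysine to arginine with yeast-preferred codons, and keep the tag and junctions lysine-free.
2. Add a self-cleaving hammerhead ribozyme and then in-frame GFP, with no stop between them and the carrier. Ribosomes stall at the cut end, where there is no poly(A) to supply lysines.
3. Prepare four constructs, covering both lysine states with and without a stop before the ribozyme.
4. Run the two stop controls first. Their bands should be similar. If the lysine-free one is much weaker, question the carrier before proceeding.
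5. Spin lysates at about 1,000 g for five minutes, because a 16,000 g spin would discard aggregates. Boil in SDS, transfer the whole gel with its stack and probe for HA.
6. Establish the baseline in untreated cells. Expect little sharp monomer from the lysine-free stalling construct, a tailed smear just above that position and a much slower aggregate smear. Its lysine-containing partner should be largely degraded. A discrete full-length fusion comes from uncleaved mRNA and does not count as aggregate.
7. Check that an RQC2 deletion eliminates both smears. If you get only tails, try proteasome inhibition with immunoprecipitation, although the disturbed proteostasis would complicate your drug comparison.
8. Now compare compounds with vehicle, scoring tails and aggregates separately.

The support for this design is qualitative, and the effects of carrier and stall trigger have not been separated. Keep them together and pilot any modification.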